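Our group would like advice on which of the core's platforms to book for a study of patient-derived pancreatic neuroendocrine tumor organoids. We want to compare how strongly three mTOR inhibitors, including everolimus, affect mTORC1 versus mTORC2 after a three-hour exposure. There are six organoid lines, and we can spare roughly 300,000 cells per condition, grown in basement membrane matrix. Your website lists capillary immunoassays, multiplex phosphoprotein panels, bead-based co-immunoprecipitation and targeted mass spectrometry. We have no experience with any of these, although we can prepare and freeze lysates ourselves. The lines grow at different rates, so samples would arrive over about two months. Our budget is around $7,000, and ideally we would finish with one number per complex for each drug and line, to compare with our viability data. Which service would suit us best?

I'd book the capillary immunoassay. It needs only a few micrograms of protein per run, whereas 300,000 cells is too few for reliable endogenous co-IP and marginal for phosphopeptide mass spectrometry. Co-IP could also misrank your drugs, since everolimus may lower Rictor recovery while sparing mTORC2 signaling, and ATP-competitive inhibitors can block signaling with the complexes intact. A multiplex panel is the better alternative if you want broader pathway coverage.

1. Measure phospho/total S6K (T389) for mTORC1 and AKT (S473) for mTORC2. Percent inhibition relative to matched vehicle gives your number per complex. Add 4E-BP1 T37/46 if affordable, since everolimus largely spares it.
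2. Pilot one fast-growing line to check antibodies, linear range and doses. Phospho-S6 is the fallback if S6K is faint.
3. Use one concentration per drug, matched to your viability experiments. Six lines, four conditions and three independent cultures make 72 samples. Get a quote including antibodies and the pilot before committing the $7,000.
4. Remove matrix with a brief, consistent cold recovery step containing phosphatase inhibitors, then lyse in 30 to 50 µL of a buffer agreed with the core. Residual matrix inflates protein assays, so rely on phospho/total ratios.
5. Freeze aliquots at -80°C and submit them together, with a pooled reference lysate for every run.

Everolimus may raise AKT phosphorylation at three hours by relieving feedback, so keep negative inhibition values when comparing with viability.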